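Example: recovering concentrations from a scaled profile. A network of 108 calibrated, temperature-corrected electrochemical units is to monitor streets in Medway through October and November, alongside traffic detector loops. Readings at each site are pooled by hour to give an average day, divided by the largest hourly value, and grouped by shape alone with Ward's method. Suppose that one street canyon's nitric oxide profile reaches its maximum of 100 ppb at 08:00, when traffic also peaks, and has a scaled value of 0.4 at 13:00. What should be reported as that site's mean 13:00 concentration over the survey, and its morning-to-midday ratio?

Your scaling divides every hourly mean at a site by the same number, so it preserves ratios and can be reversed as long as you keep that maximum. Ward's method only groups the profiles and does not alter them. Here the divisor is 100 ppb, and the 0.4 is the site's own value.

Wind and daytime mixing could contribute to the midday fall, so the coincidence with peak traffic does not show that traffic alone sets the shape. That affects the explanation, but the concentrations are those present in the canyon whatever caused them. A sensor offset would matter more directly, because it survives scaling and distorts ratios. However, your units are calibrated and temperature-corrected, and a residual of a few ppb would change little at these levels.

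Report a mean 13:00 nitric oxide concentration of 0.4 × 100 = 40 ppb, and a morning-to-midday ratio (08:00 to 13:00) of 100/40 = 2.5. These describe that site's average day over October and November, with the ratio being a ratio of the two hourly means.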